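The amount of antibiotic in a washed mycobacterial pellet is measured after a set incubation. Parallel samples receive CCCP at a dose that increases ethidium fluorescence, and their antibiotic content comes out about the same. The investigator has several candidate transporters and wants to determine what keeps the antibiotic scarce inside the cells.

Accumulation equals entry minus loss. Each substrate has its own loss routes, so CCCP's effect on ethidium cannot guarantee inhibition of antibiotic export. Proton-driven pumps therefore remain candidates, although evidence on such misses is sparse.

Knocking down a transporter can reduce export or increase entry. Fixation removes export while preserving gross leaks. Hence, calculate R = depleted/undepleted accumulation separately in live and verified fixed cells. Provided uptake and breakdown need no metabolism, R > 1 only in live cells suggests efflux, while elevation in both suggests permeability. Confirm that restoring active protein reverses the increase and inactive protein does not.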